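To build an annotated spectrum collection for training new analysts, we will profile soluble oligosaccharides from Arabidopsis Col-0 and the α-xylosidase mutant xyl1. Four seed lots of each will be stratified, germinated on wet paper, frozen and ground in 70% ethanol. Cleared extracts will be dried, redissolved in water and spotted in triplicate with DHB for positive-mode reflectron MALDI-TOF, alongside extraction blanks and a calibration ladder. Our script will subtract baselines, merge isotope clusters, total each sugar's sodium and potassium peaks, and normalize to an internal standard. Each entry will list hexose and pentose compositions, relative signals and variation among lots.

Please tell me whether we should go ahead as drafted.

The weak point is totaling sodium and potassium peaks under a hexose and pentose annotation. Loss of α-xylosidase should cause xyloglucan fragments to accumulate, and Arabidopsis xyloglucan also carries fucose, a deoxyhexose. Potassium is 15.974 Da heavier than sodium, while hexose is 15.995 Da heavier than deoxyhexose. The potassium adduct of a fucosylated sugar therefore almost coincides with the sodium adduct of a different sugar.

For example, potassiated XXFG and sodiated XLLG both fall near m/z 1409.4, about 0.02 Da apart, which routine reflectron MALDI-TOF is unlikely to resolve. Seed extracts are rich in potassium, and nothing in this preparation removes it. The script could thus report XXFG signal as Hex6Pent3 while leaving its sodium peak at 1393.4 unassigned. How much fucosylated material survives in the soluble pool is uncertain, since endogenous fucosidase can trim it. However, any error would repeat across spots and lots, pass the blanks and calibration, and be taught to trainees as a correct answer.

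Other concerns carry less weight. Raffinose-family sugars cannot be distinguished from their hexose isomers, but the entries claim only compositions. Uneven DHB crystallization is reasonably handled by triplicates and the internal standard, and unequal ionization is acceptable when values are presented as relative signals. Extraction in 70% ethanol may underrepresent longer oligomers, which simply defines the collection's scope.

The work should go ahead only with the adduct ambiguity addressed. Removing potassium would help, but how would we label a peak that stayed 16 Da above a known sugar? Adding fucose to the search would not cover every case, since oxidation also adds 15.995 Da. Germinating seeds lacking α-xylosidase can in fact hold substantial amounts of oxidized xyloglucan fragments. Nobody could infer that from the genotype, as it emerged only from analyzing such extracts, and the supporting evidence is still slight. It means that m/z 1101.3 could be potassiated XXXG, its oxidized sodium adduct, or both.

I would remove the summing step and list each heavier peak separately with all its candidate assignments, including oxidized, fucosylated and acetylated forms. Before releasing the collection, run a mutant and a wild-type extract by high-resolution negative-mode LC-MS/MS. Search for each deprotonated sugar and its partner one oxygen heavier, starting with 1061.34 and 1077.34, and fragment the heavier ion. Any assignment left unsettled should be taught as ambiguous and kept out of the unmodified totals.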